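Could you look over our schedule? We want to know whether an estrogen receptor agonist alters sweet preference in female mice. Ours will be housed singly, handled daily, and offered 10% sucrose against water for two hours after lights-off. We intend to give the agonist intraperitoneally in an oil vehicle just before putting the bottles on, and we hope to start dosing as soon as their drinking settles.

Add one check before dosing. In handled, single-housed C57BL/6JRj males, an unfamiliar saline injection increases water drinking in this test, lowering preference with little change in sucrose. Females and oil fall outside those conditions, so find out whether your mice react too.

Collect three or four stable uninjected sessions, correcting each bottle for empty-cage drip. Then, on a single day, give half the mice oil and leave the rest uninjected. Compare their water volumes. If water does not rise, extended habituation is probably unnecessary.

If it rises, more handling is not the answer. Budget around two weeks and inject every mouse with vehicle before each daily session, up to the drug day. That schedule works in males, without being established as the best one. Aim for three injected sessions running with water inside the uninjected range, and use those as your baseline.

In either case, test the agonist against a concurrent oil group, and read the two volumes separately before calculating 100 × sucrose / (sucrose + water).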